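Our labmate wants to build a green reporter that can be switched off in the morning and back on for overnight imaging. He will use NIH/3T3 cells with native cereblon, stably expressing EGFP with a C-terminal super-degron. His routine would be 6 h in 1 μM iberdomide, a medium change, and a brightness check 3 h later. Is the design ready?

His switch would pass that check and then dim during imaging. Following washout of 1 μM, or even 0.1 μM, this reporter brightens at 3 h and fades again at 6 h.

About 10 nM turns it off almost as fast, leaving 10–15%, and lets it return to roughly 70% within 3 h and remain near there at 24 h. He should use 10 nM, confirm brightness against vehicle at 0, 3, 6 and 24 h after washing, and define "on" as that partial plateau.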